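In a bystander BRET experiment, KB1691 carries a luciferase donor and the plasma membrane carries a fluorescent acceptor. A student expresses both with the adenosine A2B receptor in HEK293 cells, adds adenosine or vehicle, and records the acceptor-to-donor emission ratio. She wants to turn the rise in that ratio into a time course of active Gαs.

Start with what raises the ratio, R. Away from saturation, it grows roughly in proportion to the amount of sensor at the membrane, whatever brought it there. A2B activates Gs and Gq/11, and KB1691 recruitment responds to both. Calling these contributions s and q gives:

R(t) ≈ background(t) + k[s(t) + q(t)]

Here k is an optical scale factor. Subtracting each well's baseline and then the vehicle trace removes the background, leaving:

ΔR(t) ≈ k[s(t) + q(t)]

This is one equation with two unknown contributions, so a second condition is needed. Incubate half the cells for 30 minutes at 37°C with 1 µM YM-254890, which inhibits Gq/11, and maintain it during measurement. The other half receives matched 0.1% DMSO. Test adenosine and vehicle in both. With q suppressed:

ΔR(YM-254890) ≈ k·s(t)

This is the Gs time course to report. The gap between the two conditions estimates k·q(t), provided crosstalk is small.

The Gq/11 dependence was established by split luciferase. To check it in BRET, confirm that any inhibitor effect disappears in cells lacking both Gαq and Gα11.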